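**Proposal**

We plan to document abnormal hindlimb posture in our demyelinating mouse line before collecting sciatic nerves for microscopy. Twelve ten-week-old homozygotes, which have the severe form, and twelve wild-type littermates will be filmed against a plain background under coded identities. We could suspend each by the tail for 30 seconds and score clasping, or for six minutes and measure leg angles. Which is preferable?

**Review**

A short observation can miss a slow response, much as an overnight reading misses colonies that emerge later beside an antibiotic disk. For that to happen, some affected subjects must respond after the cutoff. Mildly neuropathic heterozygotes do: they can stay spread for a minute or two, which is why they need six continuous minutes, with angles taken at 1–2 and 4–5.

Your mutants, however, are all severely affected homozygotes, whose hindlimbs close from the start. The brief test is suited to exactly these animals, and prolonging it would add stress without improving detection. Use 30 seconds, score clasping, and state the duration.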